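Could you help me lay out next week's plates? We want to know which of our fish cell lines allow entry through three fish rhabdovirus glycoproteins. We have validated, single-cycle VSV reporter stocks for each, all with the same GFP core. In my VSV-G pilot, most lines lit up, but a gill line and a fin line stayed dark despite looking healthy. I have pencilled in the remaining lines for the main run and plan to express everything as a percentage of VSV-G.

Put the gill and fin lines back. Your pilot cannot distinguish failure of VSV-G entry from failure of the core, and either line could be excellent for a fish glycoprotein.

1. Give every line all the stocks, plus a second broadly active control using a different receptor. Set thresholds from replicate, dose-matched envelope-free wells.
2. Accept a line once any coat gives reproducible signal, even if both controls fail. Its negatives then point to entry blocks. Verify a lone positive by antibody blocking or receptor knockdown.
3. Revisit dark wells at 72 hours. List wholly negative lines as unresolved, pending an independent entry assay.
4. Abandon percentages of VSV-G, which balloon wherever that protein works badly. With equal cell numbers and unsaturated wells, take m = −ln(1 − p) for green fraction p, then T = (m − m_background)/v for stock volume v. Report log10(T_line/T_reference) for each stock against one susceptible line, giving upper bounds for negatives.

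A positive will demonstrate entry, but it will not establish that the parent virus replicates there.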